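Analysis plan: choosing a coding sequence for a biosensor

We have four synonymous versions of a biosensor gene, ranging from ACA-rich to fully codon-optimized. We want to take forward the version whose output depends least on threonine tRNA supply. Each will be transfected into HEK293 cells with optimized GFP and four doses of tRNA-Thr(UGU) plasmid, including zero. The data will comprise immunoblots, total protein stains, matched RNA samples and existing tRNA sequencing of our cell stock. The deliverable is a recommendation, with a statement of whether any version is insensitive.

The recommendation will rest on biosensor output per total protein, with GFP analyzed as an additional outcome. In HEK293 cells, added tRNA-Thr(UGU) raises optimized GFP although it nearly lacks the matching codon. A version that rose in step with GFP would give a flat biosensor-to-GFP ratio and be wrongly declared insensitive, while a truly steady version would appear to fall.

1. We will rank tRNAs by sequenced abundance, since gene copy number is a poor guide. We will count every threonine codon in each version and in GFP as potentially responsive.
2. We will titrate one tRNA at a time, because co-transfected tRNA genes may compete. Empty vector will keep total DNA constant.
3. A series containing GFP without biosensor will reveal the reporter's own response. Separate series with unrelated tRNAs will test specificity.
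4. For biosensor signal T and total protein L at dose d, the primary measure will be [T(d)/L(d)] / [T(0)/L(0)]. An endogenous protein may replace L only if it is stable against the stain.
5. We will apply the same formula to GFP. Unless GFP proves flat across doses, ratios to it will be labeled as relative responsiveness and excluded from the decision.
6. We will average independent transfections, since loading does not account for delivery, and measure plasmid uptake if systematic differences are suspected.
7. We will measure both mRNAs against an endogenous reference and calculate protein per mRNA, because transcript levels can rise too. Polysome profiles can support a translational explanation if needed.

We will recommend the version whose fold change stays closest to one, and report its uncertainty. The fully optimized version will not be presumed unresponsive, and it is possible that none will qualify as insensitive. The evidence for the GFP response covers only this tRNA and cell line, so any other host will need its own titration.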